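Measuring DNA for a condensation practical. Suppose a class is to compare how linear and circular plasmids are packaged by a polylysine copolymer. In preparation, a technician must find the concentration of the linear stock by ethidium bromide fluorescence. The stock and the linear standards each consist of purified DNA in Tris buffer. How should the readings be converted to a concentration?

Most people would subtract a dye-and-buffer blank and consult the standard curve, and here they would be right. That blank becomes questionable when wells contain polymer, since some PEG-grafted poly(N-isopropylacrylamide)-polylysines can themselves diminish ethidium emission by around a quarter. The technician's solutions contain only DNA and Tris, so no such effect is possible. Subtract the one blank from all readings, fit a line to the standards, interpolate a sample lying within their linear range, and multiply by its dilution factor.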